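Twenty-six daltons is what a peptide can gain from sitting in triethylamine. You added that base to set the pH, but it carries a trace of acetaldehyde, which condenses with the amino terminus. Now you have less of your peptide, and a new peak to misassign.

Or take the enzyme SOD1. Put its copper and zinc back, and activity returns in full, while its cysteines may be quietly oxidized. That is possibly why such protein can refuse to aggregate, making the metals look more protective than they are. In both examples, preparing the molecule alters a group that nobody meant to touch.

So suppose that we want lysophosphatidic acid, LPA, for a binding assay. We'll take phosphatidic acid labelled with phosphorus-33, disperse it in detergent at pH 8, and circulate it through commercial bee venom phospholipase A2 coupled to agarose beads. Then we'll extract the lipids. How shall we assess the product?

Our beads, like that bottle of base, may carry a second reactive ingredient. And our tracer, like the activity assay, could look perfect regardless, because lipid that loses phosphate simply stops being visible. We would overestimate both yield and purity.

In solution, commercial bee venom enzyme can take some LPA on to monoglyceride, probably because a phosphatase comes with it. We don't know whether that activity survives coupling, so one radioactive spot won't satisfy us.

Run blank beads alongside. Count the input and both extraction phases, and use butanol to separate stray LPA from free phosphate. Then run neutral lipids in hexane, ether and acetic acid, sixty to forty to one, with a monoglyceride standard, and stain with primuline. If you find it, cut the contact time, purify the LPA and quantify what you actually recover.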